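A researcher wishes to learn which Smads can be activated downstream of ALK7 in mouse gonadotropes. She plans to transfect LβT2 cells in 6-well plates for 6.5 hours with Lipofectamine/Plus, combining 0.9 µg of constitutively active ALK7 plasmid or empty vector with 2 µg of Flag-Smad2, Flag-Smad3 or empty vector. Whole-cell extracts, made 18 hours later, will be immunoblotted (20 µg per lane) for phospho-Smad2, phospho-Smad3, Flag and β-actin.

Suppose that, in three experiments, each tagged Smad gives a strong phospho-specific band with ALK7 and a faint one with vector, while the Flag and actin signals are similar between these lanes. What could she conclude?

Both the receptor and its substrates are overexpressed, and the receptor signals without ligand, so this experiment tests what ALK7 is capable of activating. That could favour phosphorylation that is less prominent at native protein levels, but her question is which Smads can be activated, and the design suits it.

The comparison is also well controlled. Similar Flag signals mean that the stronger phospho-bands are not due to more tagged Smad, and similar actin signals rule out uneven loading. LβT2 cells make their own activin, which may account for the faint bands, but that background is present in the vector lanes too. Because each Smad is transfected separately, she can assign each band to its protein even though the two phosphorylated tails are very similar.

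She can conclude that active ALK7 stimulates phosphorylation of both Smad2 and Smad3 in LβT2 gonadotrope cells, as expected from its close relationship to ALK4 and ALK5. Which Smad the endogenous receptor favours in response to ligand is a separate question.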